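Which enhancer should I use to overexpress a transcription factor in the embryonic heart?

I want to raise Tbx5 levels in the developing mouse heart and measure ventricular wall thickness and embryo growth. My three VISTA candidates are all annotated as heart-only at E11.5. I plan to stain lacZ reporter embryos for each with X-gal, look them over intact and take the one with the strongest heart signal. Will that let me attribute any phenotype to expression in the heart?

Some enhancers annotated as heart-only in E11.5 whole mounts also drive expression in the liver. This rests on expert examination and single-embryo images without quantification, and concerns certain enhancers that are also accessible in human fetal liver. Such a driver could put Tbx5 in a second organ and confound your phenotype.

Before ranking candidates, hide their labels and score every embryo again specifically for liver. Try those accessible in fetal liver first, though that is an unvalidated guide and closed chromatin doesn't exclude activity. Then cut paraffin sections from a few that still look negative, alongside a known liver-positive embryo and a stained nontransgenic one. Leave out xylene in case it dissolves the stain. The positive liver must stay blue and the nontransgenic liver must have none.

Why would anyone miss a blue liver? The cause isn't known. The organ's own colour and position under the heart might conceal the stain, or visible stain might simply go unrecorded.

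If reporter stain appears only in sections, section each candidate before clearing it. Otherwise, use the careful whole-mount scores. Choose the strongest heart enhancer whose liver remains negative.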